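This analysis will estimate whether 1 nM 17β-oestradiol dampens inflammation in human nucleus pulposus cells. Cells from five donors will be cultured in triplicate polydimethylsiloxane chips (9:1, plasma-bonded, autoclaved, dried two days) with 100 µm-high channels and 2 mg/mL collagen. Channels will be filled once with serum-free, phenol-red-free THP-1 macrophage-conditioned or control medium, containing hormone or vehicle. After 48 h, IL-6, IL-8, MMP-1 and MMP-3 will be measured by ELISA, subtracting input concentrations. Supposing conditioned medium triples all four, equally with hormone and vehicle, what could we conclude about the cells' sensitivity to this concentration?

We could not conclude that the cells are insensitive to 1 nM oestradiol, because they would probably experience much less than that for most of the incubation. The tripling would show that they respond to conditioned medium, and that the hormone as delivered made no detectable difference.

Oestradiol is a small, hydrophobic molecule that partitions into polydimethylsiloxane. A 100 µm channel holds only about 0.1 µL per square millimetre of ceiling, beneath a much larger volume of polymer. The hormone can diffuse across that height in roughly a minute or less, so substantial loss is likely early in the 48 h. A single fill provides no replenishment, and serum-free medium offers little carrier protein to act as a reservoir. Plasma treatment will not prevent this, since the surface regains hydrophobicity and the bulk remains absorbent.

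The loss affects only the hormone arm and pushes it towards the vehicle result. Five donors, triplicate chips and subtraction of input cytokines cannot correct for it.

Before using donor cells, we will therefore measure oestradiol recovered from cell-free, collagen-filled chips at about 1, 6 and 48 h, using a sensitive assay or labelled tracer. We will run the comparison in glass or polystyrene vessels with confirmed hormone recovery, including an oestrogen-responsive positive control. If all four markers remain unchanged there, with narrow confidence intervals across donors, we can conclude that 1 nM does not appreciably dampen this response.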